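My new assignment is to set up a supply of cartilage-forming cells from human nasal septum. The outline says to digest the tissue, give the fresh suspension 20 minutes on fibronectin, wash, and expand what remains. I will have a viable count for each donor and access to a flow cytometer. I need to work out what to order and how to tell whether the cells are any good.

The number that drives my order is the share that sticks, and for septum that is about half. Borrowing the articular figure would leave me roughly fivefold short, and CD49e staining would mislead me further, because binding is not confined to progenitors. I will multiply viable input by 0.55 for my expectation, then by 0.70 for purchasing, and divide by seeding density to get area.

Next, what would count as success? Bright CD44 and CD90 would not, since culture raises both whether or not the cells attached. Overall growth tends to be alike too. I need to reserve some unsorted digest and save the washes, then take all three populations to the same passage.

My deciding readout will be matrix in three-dimensional culture, where attached cells have yet to show an edge over unsorted ones. I will add collagens I and II and bone, fat and cartilage differentiation, because collagen findings and the potency of unattached cells are unsettled.

The evidence is thin and varies between laboratories, so I will recheck attachment and function in several donors. Unless a benefit appears, I will supply unsorted cells.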